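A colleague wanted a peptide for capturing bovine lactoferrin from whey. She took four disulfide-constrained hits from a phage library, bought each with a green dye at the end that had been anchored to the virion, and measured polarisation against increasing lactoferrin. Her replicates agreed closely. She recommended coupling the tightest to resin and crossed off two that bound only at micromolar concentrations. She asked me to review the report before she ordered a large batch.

Measure all four peptides without dye before crossing any off. Immobilise lactoferrin for surface plasmon resonance, inject a concentration series of each, subtract the reference signal and fit Kd. Those values should set the order of preference, and only weakness there justifies rejection.

The report assumes that an end which held a virion will hold a fluorophore harmlessly. However, a dye and linker can make different contacts or disturb the loop, and several copies on one phage can mask a cost of attachment. Close replicates reveal none of this. A rejected peptide could be nanomolar on its own, though the evidence is too narrow to give odds.

If she wants to keep polarisation as her routine assay, she should also buy each candidate labelled at the other end, with a short spacer, and repeat the titration at about 1 nM peptide. She should use whichever form comes within a few-fold of the dye-free Kd.

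Finally, the resin linker is another new attachment. She should confirm binding with it in place before buying in bulk.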